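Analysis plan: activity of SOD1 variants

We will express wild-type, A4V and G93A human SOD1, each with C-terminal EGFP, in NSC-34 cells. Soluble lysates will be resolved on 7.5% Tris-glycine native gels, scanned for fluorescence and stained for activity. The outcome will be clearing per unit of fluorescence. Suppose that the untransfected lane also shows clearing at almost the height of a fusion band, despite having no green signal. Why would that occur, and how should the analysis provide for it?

Interpretation. The clearing in untransfected cells comes from endogenous mouse SOD1. Under these conditions, human SOD1-EGFP migrates so near it that densitometry cannot accurately apportion their activities. Host clearing within a fusion measurement raises the numerator while adding nothing to the fluorescence, so a weak variant can appear more active than it is.

Why the tag's added mass fails to separate the proteins is unsettled, and neither of the two proposed explanations has been tested. The fusion's charge and shape might compensate for its mass. Alternatively, the neighboring band might be a fusion monomer of roughly 40 kDa traveling beside the mouse dimer of roughly 30 kDa. Matching positions across lanes would reveal overlap without choosing between these accounts, and both lead to the same action.

Constructs. We will make all three variants as tdTomato fusions before collecting activity data. Their use is based on bench experience that SOD1-tdTomato bands can be quantified apart from mouse SOD1. That experience is not a formal comparison of tag accuracy or evidence of unaltered activity and dimerization, so results will be described as those of tagged proteins.

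Procedure.

1. Every gel will carry equal loads of the three variant lysates and an untransfected lysate.
2. The stacking gel will be 4.5% and the resolving gel 7.5%, with both at pH 8.8.
3. Electrophoresis will take place at 4°C, for 30 minutes at 60 V and a further 2.5 hours at 125 V.
4. Each gel will be scanned for tdTomato and afterward stained for activity.
5. The untransfected lane will locate the mouse band, which will be omitted from all fusion measurements.
6. Fusion clearing will be divided by the corresponding fluorescence.

Decision. EGFP constructs will be reserved for microscopy and denaturing anti-GFP blots. We will compare mutant and wild-type activity using the tdTomato ratios.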